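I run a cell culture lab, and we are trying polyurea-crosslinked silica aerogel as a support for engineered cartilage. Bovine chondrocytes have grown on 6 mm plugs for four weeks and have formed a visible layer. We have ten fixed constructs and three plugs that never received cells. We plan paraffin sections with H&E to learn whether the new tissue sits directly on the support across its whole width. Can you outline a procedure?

Pick up your sections on glass slides coated with egg albumin. Although the plugs should process and section successfully, the usual adhesive slides (poly-L-lysine, silane and Superfrost) tend to release this aerogel in the first stages of staining. You would see cartilage beside a blank space, possibly stripped of its lowest cells, and could not judge contact. Albumin offers the best-supported chance of keeping both layers through H&E and coverslipping.

That advice has only modest backing, from implants, so verify it on your cultures. Photograph and measure the constructs before embedding, then cut more 5 µm sections than you need. Start by staining one construct and one cell-free plug. Confirm that the aerogel is present before dewaxing, and look again at the end. If it has gone by then, solve the adhesion problem before continuing.

Assess contact only where the support remains, recutting or marking other regions as not assessable. Use the cell-free plug to recognize the material's own staining and cutting marks. Even close contact will not demonstrate growth into its nanometer-scale pores.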